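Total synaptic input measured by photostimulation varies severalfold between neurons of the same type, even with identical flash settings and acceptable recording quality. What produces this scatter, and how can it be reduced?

Much of the scatter usually comes from how much circuit survives slicing and how strongly the flash drives it, on top of real differences between cells. Each response reflects the number of neurons firing, their spike counts, and their connection probability and strength, so modest variations multiply.

- Axons and dendrites are cut to different degrees. Keep the slice angle fixed, record 50 to 100 µm deep, and fill cells to check for truncation.
- Identical flashes evoke different amounts of firing. Measure power at the specimen daily, standardize age, temperature and caged compound concentration, replace evaporated water, and calibrate with cell-attached recordings. In cortex, do this in your mapping solution without adding GABA blockers, since uncaging also fires parvalbumin interneurons that can suppress their neighbors' spikes.
- Cells of one type differ with laminar depth, column position and projection target. Match these, or include them as covariates.
- Spontaneous events and direct responses contaminate the sum. Average three or four maps, subtract baseline charge, and exclude direct responses consistently.

To find your main source, compare repeated maps from one cell, neighbors in one slice, and cells from different slices. Poor repeats indicate measurement noise, similar neighbors with dissimilar slices implicate the preparation, and reproducible differences between intact neighbors suggest biology.

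Some severalfold variation will remain. Where possible, compare test and control neighbors in the same slice, and analyze log totals with animal as a random effect. Normalizing each map helps compare patterns, but discards differences in overall strength.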